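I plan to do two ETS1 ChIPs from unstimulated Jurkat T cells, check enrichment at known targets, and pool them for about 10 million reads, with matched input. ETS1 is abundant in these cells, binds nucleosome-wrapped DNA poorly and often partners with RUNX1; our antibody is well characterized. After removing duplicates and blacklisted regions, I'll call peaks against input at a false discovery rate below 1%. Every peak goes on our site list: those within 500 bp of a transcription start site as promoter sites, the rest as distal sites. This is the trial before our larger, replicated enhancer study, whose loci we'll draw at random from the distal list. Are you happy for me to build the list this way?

Because loci will be drawn at random, the list must be reliable for a typical distal peak, including the weak ones.

Ten million reads and duplicate removal mainly limit sensitivity, which is acceptable in a trial. Pooling hides disagreement between the ChIPs, while enrichment at known targets shows only that strong sites were recovered. Crosslinking, if used, can capture ETS1 through RUNX1, but such occupancy is still relevant to enhancers.

The antibody and beads also recover some DNA nonspecifically, however well characterized the antibody is. Input corrects for copy number and fragmentation, but never undergoes precipitation, and a blacklist removes only recurrent artifacts. The 1% threshold therefore concerns enrichment over a background model and does not guarantee that 99% of peaks are ETS1 sites.

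Splitting the list then concentrates the errors. Strong, real ETS1 peaks are expected to cluster at active promoters, whereas scattered artifacts will fall mostly in the distal class, which covers about 99% of the genome. Its false fraction could be well above that of the whole list, and random selection would pass that fraction directly into the larger study. Replication would expose those loci only after effort had been committed.

ETS1's poor binding to nucleosomal DNA supplies an independent test. Real sites should generally lie in accessible chromatin, so a distal peak in closed chromatin is suspect. Partnership with RUNX1 is unlikely to excuse many such peaks, since joint occupancy should itself create local accessibility. Open chromatin can also yield nonspecific signal, so overlap improves confidence without proving binding.

The ChIPs can proceed, but not every peak should enter the list. Retain distal peaks that overlap DNase or ATAC accessibility in unstimulated Jurkat cells, and verify a small random sample of those by qPCR in a fresh ChIP against IgG before drawing the study loci.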